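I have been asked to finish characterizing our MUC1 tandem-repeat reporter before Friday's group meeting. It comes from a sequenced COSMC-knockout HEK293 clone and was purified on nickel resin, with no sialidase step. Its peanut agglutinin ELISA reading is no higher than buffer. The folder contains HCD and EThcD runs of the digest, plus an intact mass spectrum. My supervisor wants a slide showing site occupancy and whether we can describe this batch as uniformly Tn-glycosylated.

I should search for core 1 together with Tn from the outset. That means variable Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da) on serine and threonine, freely mixed, with room to fill all sites.

Our clone lost a chaperone but still has the synthase gene, C1GALT1. A little core 1 could escape the ELISA, and a Tn-only search would then give me a falsely uniform slide. Other groups don't consistently find it, so I must check this batch.

Nickel purification avoided the bias VVA lectin would introduce. Since we skipped sialidase, peaks at m/z 274.092 or 292.103 will mean adding NeuAc (+291.0954 Da each).

For core 1 hits, I want m/z 366.140 and a precursor 162.0528 Da heavier than its all-Tn partner. EThcD must distinguish core 1 plus Tn from the equally heavy galactosylated core 3, or I will mark the assignment ambiguous. I will also scan peptide and intact spectra for leftover hexose steps, treating proportions as rough.

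If we need core 1 absent, I will propose knocking out C1GALT1 and verifying the new material.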